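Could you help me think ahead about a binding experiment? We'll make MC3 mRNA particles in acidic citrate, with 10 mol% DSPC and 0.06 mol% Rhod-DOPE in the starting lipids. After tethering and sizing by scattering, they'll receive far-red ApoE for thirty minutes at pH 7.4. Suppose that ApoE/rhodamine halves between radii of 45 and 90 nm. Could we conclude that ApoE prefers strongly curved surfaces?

Your argument needs a tagged component to mark the place that its untagged counterpart occupies. Tags can redirect their carriers, by blocking one contact or offering another, and bright fluorescence won't warn you. In leaves, merely exchanging the fluorescent fragments on two partner proteins can change which organelles light up, possibly by masking a sorting signal.

You are treating rhodamine on DOPE as a measure of the surface available to ApoE. Imagine that it measures the contents instead. Doubling the radius gives four times the ApoE at constant coverage, but eight times the dye. Your ratio would halve with no curvature preference at all.

That is what you should expect from this formulation. Rhod-DOPE added before mixing scales with volume, probably because its negative charge lets protonated MC3 trap it alongside the mRNA. The mRNA-to-rhodamine ratio consequently stays nearly flat across sizes, while anything on the surface appears to thin out.

Divide ApoE intensity by the square of your scattering radius instead. Since sizing errors can create trends of their own, also make a batch with labelled PEG-lipid, which follows area, and confirm an exponent near 2. Pursue the curvature explanation only if ApoE per PEG label also falls with size.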